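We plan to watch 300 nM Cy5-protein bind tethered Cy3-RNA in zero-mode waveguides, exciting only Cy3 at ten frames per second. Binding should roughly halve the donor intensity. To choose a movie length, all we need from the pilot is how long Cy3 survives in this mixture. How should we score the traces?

You needn't fear confusing binding with bleaching, since a halved donor remains well above background.

What catches my eye is a labeled molecule surrounded by so much wall. Surfaces collect molecules through many weak contacts, and what they collect can pass for specific binding. DNA-coated beads likewise capture irrelevant proteins that swamp the factor being sought. In waveguides, stuck protein adds acceptor signal even under donor-only excitation, so an efficiency cutoff invents binding events. Anyone counting those events would need to require a donor drop, thresholding A × (D − D0)² per trace, with A and D the acceptor and donor intensities and D0 the unbound donor level.

That error needs the acceptor channel to enter the answer, however. Your protein may well stick, but sticking leaves the donor unchanged, and you want only donor survival. Mark each donor's final fall to background, fit the usual survival curve, counting those still shining at the end as censored, and choose your movie length from it.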